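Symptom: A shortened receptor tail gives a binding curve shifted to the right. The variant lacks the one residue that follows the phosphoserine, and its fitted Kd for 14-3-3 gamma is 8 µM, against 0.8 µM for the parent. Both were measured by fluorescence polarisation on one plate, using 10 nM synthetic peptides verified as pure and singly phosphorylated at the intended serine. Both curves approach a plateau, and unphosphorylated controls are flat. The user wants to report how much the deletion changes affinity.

Action: Divide the variant's Kd by the parent's and report a tenfold loss of affinity for gamma. Give both values with their uncertainty from replicate fits of signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration.

Reason: This kind of deletion causes trouble when affinity is inferred from trafficking, two-hybrid or lysate pull-down results. Those assays rely on cellular phosphorylation, which the deletion can also reduce. A variant can then appear dead even though its phosphopeptide binds more tightly than a functional native relative. In that setting, one would provisionally take 3 to 25 times the parent's Kd and measure phosphorylation independently.

Here both peptides received their phosphate during synthesis, and its presence was verified. No kinase or phosphatase contributes to the signal, so the shift reflects binding. The shared method also makes the two values directly comparable.

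Follow-up: No phosphorylation correction or kinase experiment is needed for this claim. Name the isoform and the assay in the report, and use the values as fitted.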